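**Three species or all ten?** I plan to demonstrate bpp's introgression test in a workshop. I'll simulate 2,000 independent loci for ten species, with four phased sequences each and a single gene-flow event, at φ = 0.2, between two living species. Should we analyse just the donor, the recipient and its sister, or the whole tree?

**Best answer.** Linkage would be most people's worry, but your loci are generated independently.

Dropping species does resemble a risky shortcut, since a result can look secure under one setup and shift under another. Chemists see this when a ring's calculated magnetic character changes with the method, despite good diagnostics.

For that to bite, the setup must decide much of the answer. It can in bpp when introgression is a few percent and each species has one sequence: support may come and go as species or other gene-flow events are added.

You have a strong event, several sequences per species and lineages known to be correct, which are the conditions where the test has nearly full power. Use the three species. Fit the event with a uniform prior on φ, confirm convergence as usual, and take a Bayes factor above 100 as support.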